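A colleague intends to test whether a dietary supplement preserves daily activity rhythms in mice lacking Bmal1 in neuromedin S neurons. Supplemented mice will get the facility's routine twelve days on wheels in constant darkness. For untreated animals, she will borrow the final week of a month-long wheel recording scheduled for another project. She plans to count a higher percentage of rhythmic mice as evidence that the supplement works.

Record treated and untreated littermates together for about four weeks, with the same assay and prior lighting, and score the same final week. As drafted, the plan could make a useless supplement look protective.

Most mice of one AVP-specific Bmal1 knockout line lose detectable wheel rhythms after around 10 to 20 days in darkness, and neuromedin S knockouts appear to fade similarly. She could be scoring treated mice before the decline and untreated mice after it.

She should pair final-week periodograms with actograms, confirm adequate running, and include intact controls that score as rhythmic. Seven days is a reasonable choice, though it isn't shown to be best and can miss weak rhythms.

The picture varies from lab to lab, so she should also check her line in wheel-free cages, with motion sensors on all cages. Most AVP knockouts seem to stay weakly rhythmic by home-cage motion, but whether assay, cohort or scoring explains this is unresolved.

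I would approve the plan once both arms share a schedule and include wheel-free animals.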